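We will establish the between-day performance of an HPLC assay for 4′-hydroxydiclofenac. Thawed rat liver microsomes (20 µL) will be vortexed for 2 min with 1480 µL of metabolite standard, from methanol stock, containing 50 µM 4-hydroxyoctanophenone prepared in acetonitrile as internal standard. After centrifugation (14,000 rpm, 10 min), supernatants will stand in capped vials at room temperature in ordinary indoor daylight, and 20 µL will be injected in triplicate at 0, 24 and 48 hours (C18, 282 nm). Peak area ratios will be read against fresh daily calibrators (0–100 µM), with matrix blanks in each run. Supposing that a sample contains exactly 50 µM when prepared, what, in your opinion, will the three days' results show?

Diluting microsomes 75-fold into a largely organic solution denatures their enzymes, and centrifugation removes the precipitate. With no NADPH added either, metabolism will not continue in the vials. Could two days of light and air degrade the metabolite instead? Appreciable photolysis would need ultraviolet light that it absorbs, mostly below roughly 320 nm, and little of that passes through windows. Oxidation should also be slow in this solvent, and the caps limit evaporation, which the internal standard corrects for anyway.

All three days should therefore read close to 50 µM, with scatter of roughly a few percent and no meaningful downward trend. Fresh calibrators will absorb daily changes in detector response.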